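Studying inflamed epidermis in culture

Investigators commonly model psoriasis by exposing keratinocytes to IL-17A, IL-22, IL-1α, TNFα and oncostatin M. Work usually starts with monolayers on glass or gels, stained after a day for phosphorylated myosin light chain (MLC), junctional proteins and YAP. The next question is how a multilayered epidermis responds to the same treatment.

The direction of the myosin response must be established in the tissue itself. Phospho-MLC rises in monolayers, even on compliant gels, but can decline in stratified epidermis within 24 hours. Reproducing tissue stiffness therefore does not make a monolayer predictive. Weakened junctions and impaired differentiation may explain the decline, although neither cause is proven.

First map untreated tissue, where phospho-Ser19 MLC is typically strongest basally and phospho-Thr18/Ser19 MLC outlines suprabasal cells. After treatment, measure mean intensity minus background and calculate a treated/control ratio separately for each model. Inspect individual layers for fading and discontinuous outlines. Confirm stimulation by IL-8, CCL20 or IL-36γ induction and by the rise in parallel monolayers.

Assess E-cadherin, β-catenin and the nuclear/cytoplasmic YAP ratio as separate outcomes. Junction disruption and nuclear YAP entry are common to both models, so neither is evidence of greater myosin phosphorylation.

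The reversal is known chiefly from staining one cell line. It should be checked in independent cultures and tested anew for other stimuli, times or epithelia.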